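When does an unchanged signal tell you almost nothing? Think of bacteria engineered to turn blue when two proteins bind. Weaken the binding between membrane-tethered partners, and the colonies may stay just as blue, possibly because tethering keeps them so close. Test the untethered domains and you see the damage.

Or think of cells flooded with interferon, loading protective proteins onto the vacuole around a parasite. A kinase that interferes seems powerless, perhaps simply outnumbered, until you turn the interferon down. Both experiments are so generous that an impaired system passes.

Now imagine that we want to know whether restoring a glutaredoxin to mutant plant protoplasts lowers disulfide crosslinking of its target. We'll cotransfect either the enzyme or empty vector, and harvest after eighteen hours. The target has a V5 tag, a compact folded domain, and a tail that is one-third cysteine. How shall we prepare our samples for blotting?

Notice how many chances each subunit has to stay attached. That makes another generous test. Oligomer is our blue colony or coated vacuole, and one remaining disulfide probably earns a pass. The enzyme could cut many bonds, and we would announce that the rescue had failed.

We can't remove the tail as we did the tether, since it's what we are studying. Instead, we partially reduce both samples, to uncover differences that all-oligomer lanes conceal. Lyse in 100 mM N-ethylmaleimide. Try 0, 1, 4, 10 and 30% β-mercaptoethanol, with the same protein concentration and heating throughout. You may have learned that 4% reduces everything, but here it can fall well short. Pick the dose where the empty-vector sample shows both monomer and oligomer, and repeat the comparison there.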